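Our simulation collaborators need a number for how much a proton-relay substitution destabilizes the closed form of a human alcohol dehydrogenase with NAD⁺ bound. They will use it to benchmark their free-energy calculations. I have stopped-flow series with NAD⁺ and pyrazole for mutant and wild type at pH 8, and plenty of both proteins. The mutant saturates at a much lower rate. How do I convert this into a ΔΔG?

Your traces are produced by a chain of events: NAD⁺ binds, the enzyme closes, pyrazole binds, and the complex loses a proton and forms an adduct. That last stage is first-order and cannot be outrun by adding pyrazole. If your substitution slows it, you would be handing over a proton-transfer defect labeled as conformational energy. Each tenfold error in the equilibrium costs about 5.7 kJ/mol at 25 °C, so establish closure first.

1. Most importantly, add traps that work differently. Use trifluoroethanol, which makes no adduct, and caprate, which needs no deprotonation.

2. Shoot each protein, at about 2 µM sites, against NAD⁺ (A) plus trap (L). Vary both, beginning with 0.05–1 mM NAD⁺ and 4–30 mM trifluoroethanol. Excite tryptophan at 295 nm and collect 320–340 nm.

3. Fit k_obs = k_lim[A][L]/(K_ia·K_L + K_A[L] + K_L[A] + [A][L]). Omit the K_ia term if it is undetermined, or use a hyperbola if L has no effect.

4. Tabulate mutant-to-wild-type ratios of k_lim and k_lim/K_A. A steep drop peculiar to one trap implicates its chemistry. If all agree, your pyrazole data will serve.

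5. Track proton release at 559 nm with 10 µM phenol red in nearly unbuffered sodium sulfate under nitrogen. A slow, trap-specific phase that matches it and quickens at higher pH suggests ternary-complex deprotonation.

6. Obtain k_close and k_open by global numerical integration of the fastest trap's curves, assigning every enzyme species a fluorescence factor. Do not substitute k_lim for k_close. Discard models that demand very different closure constants between traps, however well they fit, and check the implied dissociation constants against steady-state values.

7. Calculate K = k_close/k_open for each protein, then ΔΔG = RT ln(K_wild type/K_mutant).

Tell your collaborators that this value assumes traps bind after closure, and that even your best trap may be partly limiting. The approach has been tested only narrowly, so refit with different trapping rates and report how far ΔΔG moves among acceptable fits.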